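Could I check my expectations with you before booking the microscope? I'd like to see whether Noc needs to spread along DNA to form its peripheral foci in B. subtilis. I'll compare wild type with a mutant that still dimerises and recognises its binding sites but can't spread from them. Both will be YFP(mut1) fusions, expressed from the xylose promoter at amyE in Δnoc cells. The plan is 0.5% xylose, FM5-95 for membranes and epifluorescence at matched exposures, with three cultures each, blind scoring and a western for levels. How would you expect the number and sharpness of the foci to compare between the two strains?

If this comparison misled despite matched expression and blind scoring, the likeliest hidden cause would be the tag. YFP without a monomerising substitution dimerises weakly, with a dissociation constant of roughly 0.1 mM. Noc packed along DNA at the membrane could approach that concentration locally, so the tag might sharpen foci without changing the western.

To change the answer, however, YFP would have to cluster the mutant at the membrane or create wild-type clusters from nothing. Neither is likely. Noc's amphipathic helix binds membranes weakly, and stable attachment depends on spreading to gather many copies around each binding site. An isolated mutant dimer offers too few helices or tags for strong collective binding. Any help from YFP should therefore mostly reinforce clusters that spreading has already built. An A206K version would matter chiefly for measuring native focus size.

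Wild type should show several discrete, dynamic peripheral foci over the nucleoid, while the mutant should show far fewer, probably none that are sharp, with diffuse signal over the nucleoid and cytoplasm. With comparable levels of full-length protein, that result supports a requirement for spreading, and the experiment can go ahead as planned.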